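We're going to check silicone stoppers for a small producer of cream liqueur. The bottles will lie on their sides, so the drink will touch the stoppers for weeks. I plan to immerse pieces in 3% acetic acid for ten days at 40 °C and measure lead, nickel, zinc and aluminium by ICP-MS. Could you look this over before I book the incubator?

Add a parallel soak in 50% ethanol. Some elastomers pass in acid yet release enough lead or nickel into ethanol to fail. Whether silicone does this is not established, so check your stoppers.

Give each liquid its own duplicate pieces, at 2 mL per cm², and stopper-free blanks, all for the full ten days. If blanks are raised or duplicates disagree, trace the source and repeat. Keep the acid, which can catch failures that ethanol misses. Then compare each metal's higher result with its limit.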